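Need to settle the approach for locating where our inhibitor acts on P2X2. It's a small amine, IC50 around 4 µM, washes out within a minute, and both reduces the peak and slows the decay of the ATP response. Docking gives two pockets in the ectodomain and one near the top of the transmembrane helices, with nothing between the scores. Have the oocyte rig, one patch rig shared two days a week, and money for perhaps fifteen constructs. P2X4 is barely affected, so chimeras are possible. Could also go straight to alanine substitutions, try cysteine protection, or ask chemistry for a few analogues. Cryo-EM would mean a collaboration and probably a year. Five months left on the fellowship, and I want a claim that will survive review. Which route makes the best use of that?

I'd use chimeras to find the region, then point mutations to test the pocket, mostly in oocytes. Transferring sensitivity into P2X4 would be much stronger evidence than losing it through alanine substitutions, which can abolish a drug effect by altering gating rather than binding.

Spend two weeks on ATP dependence and voltage dependence while ordering constructs. An amine that lowers the peak and slows decay could be a pore blocker that hinders closing, which your docking may have missed. Strong voltage dependence or rebound current on washout would move TM2 to the top of the list. Measure peak inhibition and slowing separately against controls at each voltage, since they may arise at different sites. If the amine is charged, an effect that fades at positive voltage suggests a site within the membrane field, while one that persists may arise outside it.

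Use about five constructs for reciprocal ectodomain swaps and smaller swaps around the candidate pockets, six for substitutions to P2X4 residues within the implicated region, and four for reciprocal changes in P2X4. Aim to choose the region by month two and finish recording by month four.

Measure each construct's ATP curve and drug-free decay, then its IC50 and slowing at matched activation, using six to eight oocytes across at least two batches. Look for roughly tenfold IC50 shifts with reasonably preserved gating. Save patch time for kinetics on the decisive mutants.

Go straight to point substitutions if the chimeras fail to function. Cysteine protection is useful once you have one pocket, and analogues are worthwhile if readily available, especially a permanently charged one to test access. Skip cryo-EM for now, and claim determinants of sensitivity consistent with a binding site.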